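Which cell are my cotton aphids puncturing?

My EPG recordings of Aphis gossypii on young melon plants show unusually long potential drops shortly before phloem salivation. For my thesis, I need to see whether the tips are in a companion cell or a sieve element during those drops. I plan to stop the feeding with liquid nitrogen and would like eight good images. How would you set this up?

Best answer: Have the aphid hanging under the leaf, and tip the nitrogen onto the top. Hitting the insect itself might chill it sooner, but it also tends to knock it loose and uproot the stylets you need to see. That is bench experience with small aphids on thin melon leaves, and the difference has not been quantified, so try a few practice freezes.

Use a holder that rotates the attached leaf and wire together. Give the aphid time to get a foothold before you gently invert it, then pour during a long drop without stopping the EPG.

Heap on powdered dry ice straight away and snip the leaf into 95% ethanol at −78.5 °C. Wait at least two days, give it at least another at −20 °C, and warm it slowly in a foam box. The body usually snaps off, so look for stylets regardless. Dissect from above before trimming and staining, and call any doubtful cell uncertain.

Expect embedded stylets once in every two or three tries. For eight images, allow at least 16 to 24 freezes, and more for dissection mishaps.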